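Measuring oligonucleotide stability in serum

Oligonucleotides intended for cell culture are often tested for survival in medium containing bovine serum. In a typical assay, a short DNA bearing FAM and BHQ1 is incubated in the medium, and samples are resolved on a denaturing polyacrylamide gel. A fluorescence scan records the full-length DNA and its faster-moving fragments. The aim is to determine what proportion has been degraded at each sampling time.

A hasty correction based on solution quenching or FRET distances can make the DNA seem far more stable than it is. BHQ1 may lose most of its effect during the separation, probably by chemical modification, so surviving molecules can exceed half the brightness of their fragments.

Because this behavior is not established for every probe, calibrate it directly. Run matched molar amounts of intact and fully degraded DNA, subtract background, and define f as degraded signal divided by intact signal. With summed fragment intensity P and full-length intensity S, the proportion degraded is P/(P + f × S).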